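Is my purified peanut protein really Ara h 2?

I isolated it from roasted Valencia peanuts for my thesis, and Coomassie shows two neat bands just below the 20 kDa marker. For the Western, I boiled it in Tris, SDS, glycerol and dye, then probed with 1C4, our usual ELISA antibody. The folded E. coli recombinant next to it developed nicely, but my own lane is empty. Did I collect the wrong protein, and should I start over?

Keep your preparation and repeat the blot with DTT. The buffer you list has no reducing agent, and 1C4 can give no signal at all with non-reduced Ara h 2 from roasted peanuts. Folded recombinant is picked up regardless, so your control shows that the reagents work without showing that the conditions suit your sample. Protecting the disulfides sounds sensible for an ELISA antibody, but here it can cost you the band.

1. Make a 4× stock of 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol, a trace of bromophenol blue and, crucially, **300 mM DTT**. Make a second stock lacking DTT.
2. Divide both your protein and the control between these stocks, using three parts sample to one part stock.
3. Heat all four tubes for 10 minutes at 95 °C.
4. Load replicate gels at 2 µg per well. Leave gaps between treatments, because DTT diffuses.
5. Stain one gel with Coomassie and blot another onto nitrocellulose.
6. Block, incubate with 1C4 diluted 1:1,000, and wash. Add alkaline phosphatase anti-mouse secondary diluted 1:5,000, wash again, and develop in BCIP/NBT.
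7. If you can get pooled allergic sera, use them at 1:10 on an extra membrane, followed by anti-IgE. They recognize many epitopes and depend less on sample preparation.

Look for two isoforms at about 16–18 kDa, with the recombinant a bit higher if it is tagged. Finding them in your reduced lane supports identity even if the other lane stays empty, and you should then reduce routinely. If only the stain and sera find your protein, question the monoclonal's recognition before deciding that the allergen is missing or misfolded. Don't estimate your yield against the control band.

The evidence for this is qualitative and confined to one antibody with roasted material. The mechanism is unknown, and nothing here shows that your ELISA is affected.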